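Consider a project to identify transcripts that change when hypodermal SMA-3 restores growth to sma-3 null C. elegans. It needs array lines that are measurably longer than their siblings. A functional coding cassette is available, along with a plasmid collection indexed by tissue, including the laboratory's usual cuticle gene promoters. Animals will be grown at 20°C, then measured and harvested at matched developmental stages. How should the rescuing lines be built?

Faster maturation of rescued animals could distort both length and RNA profiles, but stage matching already provides for that. The less visible difficulty is that a collection indexed by tissue makes its promoters seem interchangeable. Each retains the timing and strength of its source gene, which may or may not meet the needs of a new product.

The convenient choices here would be rol-6 and dpy-7. These collagen promoters can correct a cuticle mutant while producing no growth with SMA-3, perhaps because their transcription oscillates with the molts. The project could end up sequencing unrescued animals, or be abandoned in the belief that hypodermal SMA-3 does nothing.

Build the first construct with elt-3, and use the native promoter as a positive control. Establish several lines by picking fluorescent larvae, and calculate each line's percentage gain over siblings. Expect elt-3 to give partial rescue, perhaps a fifth over siblings. Since laboratories have not all found the same ranking, include a collagen driver in the pilot and confirm rescue before collecting RNA. If a hypodermal construct fails alone, test myo-2 and marg-1 pharyngeal constructs with and without it, and look for added length before ruling out the tissue.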